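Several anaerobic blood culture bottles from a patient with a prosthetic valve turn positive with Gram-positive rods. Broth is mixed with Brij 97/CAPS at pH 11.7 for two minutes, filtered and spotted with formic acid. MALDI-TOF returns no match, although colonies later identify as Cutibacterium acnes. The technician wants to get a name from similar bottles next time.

**Would stronger extraction help?**

Probably not. Despite its thick wall, C. acnes reportedly lyses in this buffer and is lost at filtration, leaving little to extract. Neisseria meningitidis often fails likewise.

**What should the technician use?**

Use colonies from anaerobic subculture of untreated broth until a gentler preparation is validated.

**How can the loss be checked, given that laboratories disagree?**

For each target species, treat equal blood-free suspensions with buffer or saline, filter, and compare spectra. Counting microscopically, divide cells retained after buffer by cells retained after saline. A low ratio implicates the buffer.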